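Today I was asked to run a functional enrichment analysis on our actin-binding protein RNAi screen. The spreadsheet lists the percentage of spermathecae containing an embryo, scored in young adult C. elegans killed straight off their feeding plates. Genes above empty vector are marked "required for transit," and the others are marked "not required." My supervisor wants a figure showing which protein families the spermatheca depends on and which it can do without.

Each percentage comes from worms that were crawling while they ovulated, so it reflects both the spermatheca's own squeeze and whatever help body movement supplied. A weakened organ might empty on schedule that way, yet fail most transits in a motionless animal. My "not required" column could therefore contain regulators, and the enrichment would inherit those errors.

I will relabel that column "unresolved" and request movies, beginning with paralogs and partners of the hits. We need live young adults on 5% agarose with 0.05 µm polystyrene beads, with the first ovulation recorded at one frame per second until exit or for 30 minutes. Five animals per gene should catch a defect affecting most transits, and any abnormality means extending to at least ten. I will score unfinished transits as failures, compare them with identically mounted controls by Fisher's exact test, and check timings too.

I cannot estimate how many labels will change, since the precedent is a single gene and mounting sensitivity could also explain it. Until the movies arrive, my figure can show only families enriched for raised occupancy.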